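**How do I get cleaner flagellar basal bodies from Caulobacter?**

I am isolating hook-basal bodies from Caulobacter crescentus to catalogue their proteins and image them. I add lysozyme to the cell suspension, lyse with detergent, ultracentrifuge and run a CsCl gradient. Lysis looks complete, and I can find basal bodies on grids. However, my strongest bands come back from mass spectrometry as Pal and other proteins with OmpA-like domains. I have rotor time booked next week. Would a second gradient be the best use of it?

**Best answer**

The standard recipe puts lysozyme on whole cells, where it may never reach much of the wall. Cells can lyse perfectly well while peptidoglycan fragments survive. Those fragments probably hold your contaminants together in particles that sediment and band with basal bodies, and they would do so in a second gradient too. Move the digestion to the first high-speed pellet, where the wall is exposed and concentrated.

1. Keep washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% dodecyl maltoside (DDM), with nuclease and protease inhibitors.
2. Remove debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C.
4. Take up the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and **0.5 mg/mL lysozyme, and incubate at 37 °C for 15 minutes**. This is the change that matters.
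5. **Repeat the high-speed spin.** The untethered proteins should stay in solution, so keep the pellet.
6. Resuspend it in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and run for 17 hours at about 215,000 × g in a small swinging-bucket rotor.
7. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend to remove the CsCl.

Find the basal bodies by SDS-PAGE and negative staining, and identify the main bands again, since a contaminant can match a subunit in size. Your catalogue may miss loosely attached inner-membrane components.

This advice rests on qualitative evidence from one species, without timing being tested alone, so run half your culture the old way. If the complex suffers at 37 °C, digest cooler for longer.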